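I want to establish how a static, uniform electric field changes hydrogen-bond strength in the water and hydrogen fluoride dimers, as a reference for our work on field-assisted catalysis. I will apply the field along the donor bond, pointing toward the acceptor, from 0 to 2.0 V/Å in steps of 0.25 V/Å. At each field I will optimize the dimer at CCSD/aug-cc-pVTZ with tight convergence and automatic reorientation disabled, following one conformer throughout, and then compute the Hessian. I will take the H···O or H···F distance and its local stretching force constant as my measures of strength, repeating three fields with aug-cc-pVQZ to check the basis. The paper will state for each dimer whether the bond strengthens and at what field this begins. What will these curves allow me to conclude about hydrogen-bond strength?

Both of my measures describe the bottom of the potential well. The distance says where the minimum lies, and the force constant says how sharply it curves. Neither gives the cost of separating the molecules. Those quantities often move together, but a field also changes the energy of the separated fragments, so I cannot assume that here.

The numerical side worries me less. CCSD should capture the trends in these small closed-shell systems, and following one conformer avoids jumps between structures. Diffuse functions could let charge drift artificially at high field, but the quadruple-zeta repeats should expose that. None of this tests whether a stiffer bond is harder to break.

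Once separated, each monomer can align its own dipole with the field. Two water molecules then offer about 3.7 D, whereas the dimer has only about 2.6 D, because the hydrogen bond holds the dipoles at an angle. A deficit of one debye is worth roughly 1.2 kcal/mol at just 0.25 V/Å, against a binding energy near 5 kcal/mol. I therefore expect the field initially to favour dissociation, even while it shortens and stiffens the contact. Mutual polarization and straightening may reverse that at higher fields. The bent HF dimer has a smaller dipole deficit, so any dip should be shallower and end sooner.

My two curves could thus agree on strengthening from the first step while the binding energy says otherwise. I am fairly sure of that disagreement for water, less sure for HF, and cannot locate either turnover from dipoles alone. For catalysis, where the survival of a complex matters, the distinction could change the conclusion.

As planned, the curves will establish only contraction and local stiffening. I will add each monomer, optimized and freely aligned at every field at the same level, and calculate counterpoise-corrected dissociation energies. I will base claims about strengthening and its onset on those energies, and report stiffening separately.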